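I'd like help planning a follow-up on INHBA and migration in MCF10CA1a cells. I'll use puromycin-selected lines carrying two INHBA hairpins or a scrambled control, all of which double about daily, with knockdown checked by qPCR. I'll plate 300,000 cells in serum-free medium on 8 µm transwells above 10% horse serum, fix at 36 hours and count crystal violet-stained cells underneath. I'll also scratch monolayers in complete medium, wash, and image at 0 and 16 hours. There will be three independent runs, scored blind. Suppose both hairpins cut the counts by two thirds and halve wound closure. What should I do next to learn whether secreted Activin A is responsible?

Two hairpins agreeing in two assays make an off-target effect unlikely. Both assays run long enough for cells to divide, so slower growth could in principle mimic poor migration. However, all your lines double about daily, so division adds similarly to each and cannot plausibly explain a threefold difference in counts. The result would support a role for INHBA in migration, leaving you to test whether it acts through secreted protein.

First confirm by ELISA that both knockdowns release less Activin A per cell. Then repeat both assays with vehicle or recombinant Activin A, starting at roughly 1 to 50 ng/mL and including the level that control cells produce. Add it to both transwell chambers so that you create no new gradient, and check phospho-SMAD2 to confirm signalling. In parallel, treat scrambled cells with a neutralizing Activin A antibody or an isotype control.

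The decisive next experiment is this paired rescue and blockade. If added Activin A restores migration in both knockdowns and neutralization reduces it in controls, secreted Activin A is responsible.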